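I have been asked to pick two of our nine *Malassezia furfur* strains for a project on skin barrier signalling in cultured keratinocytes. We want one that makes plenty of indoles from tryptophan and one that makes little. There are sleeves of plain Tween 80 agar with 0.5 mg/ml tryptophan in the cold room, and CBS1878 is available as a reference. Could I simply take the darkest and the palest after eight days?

What catches my eye is that the low strain would be chosen on Tween 80 agar alone. CBS14141 looks weak there at this dose, yet browns dose-dependently on peptone-free modified Dixon (mDixon) or minimal agar. CBS1878 browns on all three, so it would give me no warning. I could end up treating keratinocytes with two capable producers.

I will pour peptone-free mDixon, using 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. Every strain gets 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C. On days 4 and 8, I will judge its colonies and the surrounding agar against its own zero plate. Anything seen to be pale only on the cold-room plates stays unclassified.

Many indoles are colourless, and it is not established that colour ranks strains by indole output. So I will grow the shortlisted strains with and without tryptophan, run an aryl hydrocarbon receptor assay, and choose the pair on that activity.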